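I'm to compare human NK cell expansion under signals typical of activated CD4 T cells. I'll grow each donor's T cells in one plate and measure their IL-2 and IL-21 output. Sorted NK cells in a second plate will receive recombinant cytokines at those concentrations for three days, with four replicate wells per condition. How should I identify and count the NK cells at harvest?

The obvious gate excludes CD3, which makes me pause, because a protein handed from one cell to another can give the recipient a false identity. Resident lymph node cells in mice, for example, collect fluorescent tumour protein and get mistaken for cancer. NK cells cultured directly with activated CD4 T cells similarly acquire CD3 and stain dimly for CD4, so strict gating undercounts them.

But that takes a source of the protein and a route across. My T cells stay in their own plate, and all that passes from it to the NK cultures is a number. Recombinant cytokines bring no CD3. I'll use the standard stain for viability, CD3 and CD56, add counting beads, and count live CD3−CD56+ singlets with the same gate in every condition.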